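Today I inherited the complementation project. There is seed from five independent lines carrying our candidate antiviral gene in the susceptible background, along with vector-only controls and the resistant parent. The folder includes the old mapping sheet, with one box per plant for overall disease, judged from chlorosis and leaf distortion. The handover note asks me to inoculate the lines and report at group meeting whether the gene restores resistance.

What would I write in that box for a green but twisted plant? I would mark it diseased, even if it held a tenth as much virus as the controls. One gene may deliver only part of the parent's protection, so I could miss the very effect I am looking for.

I need a column per symptom, each running from 1 for absent to 5 for severe throughout, and no total. I also need to ask whether the lines beat the vector-only plants. Matching the resistant parent is too much to demand.

I'll score ten coded plants per line against their own mocks around days 10, 14 and 28, then run Mann–Whitney tests by symptom with a multiplicity correction. Young leaves go to qPCR, and control load over line load gives the fold reduction.

There is too little evidence to predict which symptom will respond. I'll see which follows load and commit to it before repeating. If independent lines show less virus and that symptom eases both times, I'll report resistance, incomplete wherever symptoms remain.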